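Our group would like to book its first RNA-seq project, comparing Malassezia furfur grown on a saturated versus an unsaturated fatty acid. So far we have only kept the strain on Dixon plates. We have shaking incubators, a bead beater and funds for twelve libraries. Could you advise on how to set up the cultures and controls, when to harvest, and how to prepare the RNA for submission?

I'd compare palmitic acid, oleic acid and a vehicle control, with four independent cultures each. Use Tergitol NP-40 (not Nonidet P-40) as the carrier, since it lets M. furfur grow on either acid and supports no growth alone. Avoid Brij 58, which suits baker's yeast but can leave M. furfur unable to grow on either. A short exposure after a common preculture keeps growth phase matched.

1. Pilot the cultures and extraction before booking. Strains may differ, so confirm that yours grows on each acid in Tergitol but not on Tergitol alone. For this check, first starve cells for three days in minimal medium without lipid or detergent, since carried-over lipid can sustain weak growth. Grow starters in liquid modified Dixon at 32°C and 180 rpm, and follow growth to find mid-exponential phase, often at 24 to 48 hours. Use pellet weight if clumping spoils OD readings.
2. Prepare a base of Dixon without Tween, oleate or ox bile. Add 1% Tergitol NP-40 as the carrier, since Tweens supply their own fatty acids. Add either fatty acid to about 0.5 mM from a warm ethanol stock, matching ethanol throughout at 0.5%. Check that palmitate stays dispersed and cells remain viable.
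3. Grow four starters from separate colonies, wash twice in warm base, and split each into the three conditions, using 25 mL at about OD600 0.5. The vehicle control will be lipid starved, so make palmitate versus oleate your main comparison.
4. Harvest after about four hours. Spin briefly, watching for floating cells, and freeze immediately in liquid nitrogen. Keep spare pellets.
5. Bead beat in TRIzol with 0.5 mm zirconia beads for about five 45-second bursts, cooling on ice between them. The wall is tough, so beat longer if pilot yields are low. Follow with chloroform separation, column cleanup and DNase, processing each starter's three samples together.
6. Aim for 1 µg of RNA with A260/280 near 2.0 and RIN above 7, confirm the facility's requirements, and ship on dry ice. Request stranded poly(A) libraries in one batch, with about 20 million read pairs each, and include starter as a factor in the analysis.

If your interest is long-term adaptation and both fatty acids sustain growth over two passages, use six replicates of each instead, harvested at matched growth phase.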